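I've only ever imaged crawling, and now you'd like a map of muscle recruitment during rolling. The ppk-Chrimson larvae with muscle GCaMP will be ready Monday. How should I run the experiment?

I'd use Monday to get reliable rolling under the microscope, then collect the map once that works. The urgent step is retinal: put larvae on food with about 0.5 mM all-trans-retinal now, ideally for at least two days, and keep them dark. Keep some without retinal as controls.

Test a few on wet agar first, using roughly 620 to 660 nm light, and raise the intensity until most roll. Mount second or early third instars in a water-filled agarose channel slightly wider and deeper than the body, under a coverslip. Make several widths, because the compression that helps crawling recordings can prevent the bend needed for rolling. A shallow pool is a good fallback, although animals leave the field more often.

Deliver the red light from the objective side. Larvae roll toward nociceptive input, so this should mostly show muscles contracting into the bend, the view you need for recruitment. The bias may be weaker with red light, so check Monday's recordings.

Use a 4x to 10x objective and aim for about 60 frames per second, with exposures of 10 ms or less. Widefield is the easiest start, while fast volumetric imaging is better if you need both sides at once. Keep blue excitation low, since it also activates Chrimson, and check that your emission filter blocks the red LED. Record five seconds of baseline, five of stimulation and ten of recovery, with LED timing logged. Try three trials per larva, two minutes apart, aiming for ten larvae with complete rolls.

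For the map, score each roll's direction and, separately, whether the visible muscles contract or relax. Take onsets only from contracting views, following identifiable muscles in two or three midabdominal segments. Use the tracheal trunks to estimate rotation, mirror left and right rolls, and plot background-subtracted ΔF/F against roll angle, averaging within each animal first. Muscles that look silent may be active in the phase you can't see. Movement changes brightness too, so use a red muscle reference if available, or run muscle GFP larvae for comparison. Record a little crawling as well, to help identify muscles in a familiar pattern.

If larvae roll on agar but not in the chamber, give them more room. If they react before the red light, reduce the blue. If they never roll, check retinal, light intensity and genotype.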